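Can an animal with food always in reach be underfed? Mouse pups separated from their mothers and weaned early onto recovery gel are light and have raised stress hormone, yet on moistened chow they stay near normal. The gel is low in protein and lacks vitamins, so the apparent separation effect is possibly malnutrition. Being fed does not establish that every need is met.

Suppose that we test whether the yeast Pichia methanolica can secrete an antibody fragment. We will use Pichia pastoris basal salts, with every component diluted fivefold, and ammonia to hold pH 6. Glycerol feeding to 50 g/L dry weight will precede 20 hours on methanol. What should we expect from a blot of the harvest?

| Pups | Yeast |
|---|---|
| Gel is available. | Carbon is fed. |
| Protein and vitamins are scarce. | Less acid to neutralize means less starting ammonium. |
| Separation gets the blame. | Poor secretion gets the blame. |

The blot may be faint or blank even if secretion works. The analogy cannot tell you how: in P. pastoris, this medium permits sudden, complete proteolysis, possibly caused by nitrogen starvation. In P. methanolica, that remains a suspicion.

Learn that one-fifth salts for P. pastoris need about 5 g/L ammonium chloride before inoculation, even under ammonia control, because daily monitoring can be too late. For the related yeast, start with that dose beside an unsupplemented culture, and follow ammonium and reducing gels every few hours. If the band appears and then vanishes only without the supplement, make the addition standard.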